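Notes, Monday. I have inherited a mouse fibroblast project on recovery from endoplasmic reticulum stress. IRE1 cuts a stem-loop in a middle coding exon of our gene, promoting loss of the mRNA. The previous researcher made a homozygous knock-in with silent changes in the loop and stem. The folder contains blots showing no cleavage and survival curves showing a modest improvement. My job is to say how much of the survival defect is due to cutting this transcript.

The blots tell me that IRE1 no longer cuts. They don't tell me that the message survives. There are donors upstream of this exon, and if the silent changes made an acceptor, splicing could be discarding the RNA. I would then give cleavage too little credit.

I'll look first for a new pyrimidine-adenine-guanine triplet behind a pyrimidine-rich run. I also need RT-PCR from before the upstream donor to beyond the edit and native acceptors, with odd bands sequenced. Nuclear exosome knockdown should help if they are unstable.

The key comparison is a line lacking a few loop codons, in frame, with working protein and no cleavage. If it survives better, I'll disable the donor in both edited lines and the parent. Seeing the gap close, with little effect in the parent, would point to splicing, though losing a native donor could disrupt the gene outright.

I only know of this happening in one yeast gene, so I won't assume it. I'll sample several doses and times, then take my estimate from an allele with no new junctions.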